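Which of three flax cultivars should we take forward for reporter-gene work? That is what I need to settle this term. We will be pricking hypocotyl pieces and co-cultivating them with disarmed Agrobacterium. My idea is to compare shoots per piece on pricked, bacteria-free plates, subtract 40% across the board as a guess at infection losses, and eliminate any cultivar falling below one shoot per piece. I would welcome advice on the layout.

Shoot counts from wounded tissue can rise after inoculation as well as fall. A fall is more common, but in immature Cam139 camelina embryos grown without selection, pricking plus LBA4404/pSB1 gives upwards of twice the shoots obtained by pricking alone. Whether your flax behaves that way needs checking. Since your 40% is a guess, it could have the wrong sign and eliminate a useful cultivar.

For each cultivar, lay out replicate plates that get the exact pricking, inoculation and co-cultivation you intend to use. Put pricked-only plates beside them. Grow everything on the same regeneration medium, with Timentin to suppress the bacteria and no selective agent. On one fixed date, divide each plate's shoots by the pieces originally plated.

Believe a treatment difference only if it exceeds the variation among plates. Where inoculated pieces do no better than controls, plan on no boost. In all three cultivars, apply your cutoff directly to the inoculated yield. Then run those that pass under selection, screen the survivors, and size the reporter experiment from confirmed transgenic plants per piece.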